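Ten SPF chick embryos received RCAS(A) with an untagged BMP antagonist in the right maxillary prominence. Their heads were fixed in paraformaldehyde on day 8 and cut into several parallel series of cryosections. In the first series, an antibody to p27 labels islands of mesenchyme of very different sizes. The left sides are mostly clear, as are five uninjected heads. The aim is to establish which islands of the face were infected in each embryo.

Begin with what can put p27 in a cell. Let V mean that the vector infected it, and N that a native provirus is expressing Gag. Nearly all chickens carry such proviruses, and their expression is common despite SPF certification. Assuming adequate detection,

Gag signal = V or N.

Gag therefore establishes V only where N is excluded. Shape cannot exclude it, because native expression forms clone-like islands. The left side cannot, because it can be local. Staining p19 cannot, because it accompanies p27, and genomic PCR detects loci whether or not they are expressed.

Nor can flockmates exclude N, since it varies between embryos. At prevalence p, all n controls are negative with probability (1−p)^n. Taking p = 1/3 and n = 5 gives 13%.

We need a signal without the N term. The native loci belong to envelope subgroup E, so

Subgroup A envelope signal = V.

This argument would fail for a subgroup E vector. For this one, it gives the following procedure.

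1. Verify the vector's subgroup and obtain chicken antiserum specific to A.
2. Stain about every fifth section of further uninjected heads for Gag, to find tissue where N holds without V.
3. Titrate the antiserum from 1:5000, overnight at 4°C, detecting with fluorescent anti-chicken IgY. Known infected tissue must stain, and uninjected Gag-positive tissue must not. This matters because the evidence for the serum is informal.
4. Run a secondary-only control to reveal the embryo's own IgY.
5. If no serum passes, substitute in situ hybridization against the A-specific regions of gp85.
6. Process a spare series from every injected head, and count an island as infected only if it is envelope-positive.
7. Test for the antagonist's expression separately, because V does not guarantee it.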